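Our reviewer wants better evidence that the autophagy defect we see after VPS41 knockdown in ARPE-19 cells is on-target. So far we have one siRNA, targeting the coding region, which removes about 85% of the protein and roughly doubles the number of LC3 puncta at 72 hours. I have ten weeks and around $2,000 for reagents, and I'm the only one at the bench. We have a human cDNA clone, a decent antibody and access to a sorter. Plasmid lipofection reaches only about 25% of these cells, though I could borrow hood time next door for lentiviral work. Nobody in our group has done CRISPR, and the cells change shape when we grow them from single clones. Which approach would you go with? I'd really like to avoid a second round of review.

I'd do a lentiviral rescue in a sorted pool, which avoids both poor lipofection and clonal variation. Add two independent siRNAs as supporting evidence and a fallback. Both should fit your budget.

Spend three weeks putting four to six silent changes into the cDNA's siRNA site and cloning it into a vector with a modest promoter, such as PGK, and a fluorescent marker compatible with your LC3 readout. Allow three more to transduce about 30% of cells, sort and expand, leaving four for experiments.

Compare empty-vector and rescue pools with control and VPS41 siRNA at 72 hours, in three independent experiments scored blind. Blot to confirm near-endogenous rescue expression. Include samples with and without bafilomycin A1 (100 nM, two to four hours), since puncta alone can't distinguish induction from blocked clearance.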